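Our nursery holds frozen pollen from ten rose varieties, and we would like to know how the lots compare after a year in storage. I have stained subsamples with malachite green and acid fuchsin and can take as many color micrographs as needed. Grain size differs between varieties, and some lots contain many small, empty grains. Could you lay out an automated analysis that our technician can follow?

Count all grains in the red channel and cytoplasm-filled grains in the green channel, using a different minimum area for each. Your empty grains need a low minimum, but in green that can admit small fuchsin-stained blobs, probably cytoplasm expelled from viable grains. These raise the viable count without raising the total, and extra photographs will not average the error away. This occurs in some grapevine cultivars. I cannot say whether your roses do it, so the plan includes checks.

1. Photograph about 1,000 grains per lot at one magnification, aiming for 30–280 in each field.
2. Search the unprocessed images of all ten varieties for little balloons beside filled grains.
3. Separate the color channels and threshold red and green individually. Dilate, fill holes, erode, and divide touching grains with a watershed.
4. Label examples of empty grains, viable grains and blobs in each variety, and record their areas.
5. Put the red minimum below the smallest empty grains.
6. Put the green minimum just below the smallest viable grains of your smallest-grained rose. This is the key step, and it sacrifices no empty grains, since red has already counted them.
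7. Leave the maximum area generous, and try a circularity range of 0.40–1.00.
8. Total each channel over a lot's images and compute viability as 100 × green total / red total.
9. Draw the detections on the originals. Each green detection should be an entire grain that was also found in red.
10. Repeat the green count using the lower minimum and examine the extra objects, especially where one variety shifts most.
11. Compare with hand scoring for each variety. If blobs and viable grains overlap in area, score manually or test a rule requiring a matching red object.

If you find no small stained particles, the two minimums will make little difference. Avoid judging viability from grain size alone, and run a germination test before relying on a stored lot, because pollen can stain well yet fail to grow.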